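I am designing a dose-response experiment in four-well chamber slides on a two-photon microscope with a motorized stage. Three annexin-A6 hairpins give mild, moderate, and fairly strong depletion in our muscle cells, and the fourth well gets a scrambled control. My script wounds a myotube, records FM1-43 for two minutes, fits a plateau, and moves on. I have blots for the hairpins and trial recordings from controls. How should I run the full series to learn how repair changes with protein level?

Above all, return to every wounded myotube after one hour and record whether it is still there. All three hairpins leave some protein, and under those conditions perhaps half the short recordings may show an uninterpretable drift or high plateau. Your script will fit a number regardless, so cells that later die could be counted as repaired.

1. Switch to chambers with gridded glass bottoms, so that you can verify each field even when its target has gone.
2. Test fusion with each hairpin, because myoblasts short of annexin may not form myotubes. If any impairs it, transduce all wells about eight hours after differentiation begins. Quantify depletion by staining myotubes, since your blots also sample unfused cells.
3. Save a photograph, grid code, and stage position for each field. Number the targets and a few bystanders.
4. Wound the targets in turn in 2 mM calcium. Use a spot of about one square micrometer and a dose that spares most scrambled cells.
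5. Collect frames every one to two seconds for a few minutes, expecting controls to flatten around 80 seconds. Calibrate against controls with and without calcium, and classify low plateaus as repaired, strong continuing rises as unrepaired, and the remainder as undetermined.
6. Have the stage revisit each field an hour after its wound. Make sure the script keeps absent cells as losses.
7. Divide missing wounded cells by all wounded cells for each hairpin, and plot this against measured depletion. Collect about 100 cells per condition over five independent runs, and show the dye categories alongside.

This readout has not behaved consistently across labs. Check that bystanders stay attached in every well, that remaining targets are viable by staining, and that clear dye failures tend to disappear. Agreement among hairpins supports specificity. Weakened adhesion or dead cells that stay stuck would invalidate the count, and it will miss slow but successful resealing.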